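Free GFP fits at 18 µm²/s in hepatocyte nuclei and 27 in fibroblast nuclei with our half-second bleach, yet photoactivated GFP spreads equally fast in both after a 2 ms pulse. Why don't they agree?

The half-second bleach is the likely culprit, and I'd trust the photoactivation result. GFP at about 27 µm²/s travels roughly 7 µm in that time, comparable to the size of a nucleus, whereas in 2 ms it moves only about 0.5 µm. Your bleach therefore depletes a region much wider than the spot you drew, while the standard fit assumes an instantaneous bleach within a large reservoir. The resulting error depends on nuclear size and shape, so rounded hepatocyte nuclei and flat fibroblast nuclei can give different values with identical true mobility.

A slow pool of a few percent in hepatocytes could also lower their fitted D. Slow molecules stay in the beam and are overrepresented in a long bleach, but barely register after a 2 ms pulse. Whether free GFP has such a pool is disputed, so check in your own nuclei.

I'd work through it in this order.

1. Inspect your existing movies. Divide the first postbleach frame by the prebleach image and plot the radial profile. Depletion well outside the spot shows that the fit's assumption has failed. Check also whether fitted D tracks nuclear size within each cell type.
2. Vary the bleach duration, for example 20, 100 and 500 ms in the same nuclei. If the values rise and converge as it shortens, the long bleach is responsible.
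3. Refit by simulating the full bleach and imaging delay, matching the measured postbleach profile, with the nuclear outline as a closed boundary. Fit one component first, and add a slow pool only if it removes a mismatch that recurs across nuclei, then compare the fast D and slow fraction separately. Normalising to whole-nucleus intensity corrects for lost fluorescence, but not for the widened spot, so it is insufficient alone.
4. For new data, use the shortest bleach that gives a 20 to 30% dip, image every 10 to 20 ms, and average repeats to recover the signal.

If a gap survives short bleaches, bleach a whole nucleus in each cell type and look for a rapid rebound, which indicates reversible photoswitching. Also confirm that the photoactivation frames were fast enough to resolve a 1.5-fold difference, since slow imaging can make both look alike. FCS in dim cells would provide an independent check.

Until then, don't report 18 versus 27 as a biological difference. Even the fibroblast value may be biased, however plausible it looks.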